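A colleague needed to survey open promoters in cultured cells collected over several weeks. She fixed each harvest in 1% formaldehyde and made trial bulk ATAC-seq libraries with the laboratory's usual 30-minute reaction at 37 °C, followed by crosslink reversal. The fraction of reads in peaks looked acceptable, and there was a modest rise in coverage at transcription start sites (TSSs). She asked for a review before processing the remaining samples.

The incubation temperature should be revisited before she continues. It was chosen for native nuclei, where warming the reaction weakens TSS enrichment. Fixation turns that response around, so 55 °C should give her about 1.5 times the enrichment.

That expectation has not been established for many cell types. She should split one harvest, tagment at 37 °C and 55 °C for 30 minutes without shaking, and reverse crosslinks identically. For each library, she should divide peak aggregate coverage near TSSs by coverage 2 kb away, record the mitochondrial share, and score nuclear reads against one shared peak set. Her acceptable fraction of reads in peaks offers little reassurance, because it hardly responds to temperature in fixed material.

If promoters improve, she should prepare the whole series at 55 °C, remaking the trial samples too. Slightly thinner enhancer coverage is tolerable for her question. The larger cost is extra mitochondrial DNA: if it takes half the reads, she must order at least twice the nuclear depth she needs.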